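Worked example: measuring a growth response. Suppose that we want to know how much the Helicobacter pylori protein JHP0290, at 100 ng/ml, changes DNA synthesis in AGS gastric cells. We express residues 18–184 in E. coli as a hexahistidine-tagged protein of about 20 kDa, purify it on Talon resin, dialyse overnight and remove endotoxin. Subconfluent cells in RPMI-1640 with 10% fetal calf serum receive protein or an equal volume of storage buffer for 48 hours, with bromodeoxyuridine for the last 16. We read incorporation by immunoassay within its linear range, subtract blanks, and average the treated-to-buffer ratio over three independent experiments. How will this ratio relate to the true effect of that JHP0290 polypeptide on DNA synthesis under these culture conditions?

Let's list what the treated wells receive that the buffer wells do not. They get the JHP0290 polypeptide, its histidine tag and anything that survived purification. Serum, buffer salts, incubation time and labelling are shared.

We can take the tag first, since buffer does not control for it. At 100 ng/ml, a 20 kDa protein is 5 nM, so we are adding 5 nM of tag, or 30 nM of histidine residues. RPMI already contains roughly 100 µM free histidine, and serum supplies abundant metal-binding protein. The tag therefore cannot appreciably change nutrition or metal availability. To stimulate growth at this dose, it would need to act as a potent receptor ligand, and hexahistidine has no such recognised activity. It could alter the protein's folding or binding, but a short terminal tag is usually tolerated, and nothing here suggests an exception.

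Next we have carryover. Imidazole and cobalt from the Talon step are reduced by dialysis and then diluted greatly into the medium. Endotoxin has been removed, and AGS cells respond weakly to it anyway. Even a 5% protein impurity would total only 5 ng/ml, so it would have to be an unusually potent mitogen to matter.

Finally, does the background cancel in our ratio? An additive background would pull it towards one, but we subtract blanks and stay within the linear range, so the common scale factor divides out. Serum may leave limited room for stimulation, but that is part of the conditions we asked about.

We should therefore expect the ratio to approximate the true effect, within experimental scatter and without substantial bias in either direction. A ratio of 1.3, for example, would mean about 30% more DNA synthesis per well during the last 16 hours, including any contribution from a change in cell number.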